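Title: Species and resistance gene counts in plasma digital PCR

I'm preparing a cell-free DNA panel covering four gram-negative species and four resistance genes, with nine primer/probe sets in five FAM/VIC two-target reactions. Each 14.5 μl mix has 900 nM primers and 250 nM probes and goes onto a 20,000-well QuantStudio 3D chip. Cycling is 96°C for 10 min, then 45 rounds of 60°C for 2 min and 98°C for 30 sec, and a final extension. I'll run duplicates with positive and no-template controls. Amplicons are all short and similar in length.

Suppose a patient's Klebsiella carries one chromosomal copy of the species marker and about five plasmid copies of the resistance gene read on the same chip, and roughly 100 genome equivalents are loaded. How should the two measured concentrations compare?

You would be loading about 100 species-marker copies and 500 resistance-gene copies into 20,000 wells, or roughly 0.005 and 0.025 per well, far below saturation.

The two assays could compete for reagents, but only about two or three wells should contain both targets. Even losing the species signal in all of those would lower its count by just 2–3%. Primer interactions could affect every well, but they would have to push positives below threshold after 45 cycles, and a failure that strong should show in your duplex positive controls.

Linkage could lower the ratio if several resistance copies entered one well together. In extracted cell-free DNA, however, the copies are mostly on separate short fragments, and your similarly short amplicons should survive fragmentation about equally.

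You should therefore measure about five times as much resistance gene as species marker, roughly 34 versus 7 copies per microlitre of reaction. Incomplete loading reduces both counts proportionally. Counting noise is about 11% on the ratio for one chip, so values of roughly four to six would be entirely consistent with five copies per genome.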